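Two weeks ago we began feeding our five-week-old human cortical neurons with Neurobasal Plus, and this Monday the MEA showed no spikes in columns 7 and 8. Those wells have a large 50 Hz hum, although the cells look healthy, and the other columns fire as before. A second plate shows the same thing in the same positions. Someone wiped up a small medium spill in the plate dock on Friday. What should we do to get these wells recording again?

The spill has most likely left residue on the dock's ground or reference contacts. Hum in the same positions on two plates points to the instrument, so keep your medium.

1. Return the plates to the incubator, then switch off and unplug the system.
2. Inspect the contacts serving columns 7 and 8 for salt, corrosion or stuck pins.
3. Clean as the manufacturer permits, typically with a lint-free swab barely dampened with deionized water, then isopropanol. Alcohol alone removes salt poorly.
4. Wipe both plates' contact pads, and let the dock dry overnight.
5. Run the test plate or a spare containing PBS, then record your cells.

If the hum persists or you see corrosion, request service, as medium may have reached the board. Exclude those wells from recordings since Friday.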